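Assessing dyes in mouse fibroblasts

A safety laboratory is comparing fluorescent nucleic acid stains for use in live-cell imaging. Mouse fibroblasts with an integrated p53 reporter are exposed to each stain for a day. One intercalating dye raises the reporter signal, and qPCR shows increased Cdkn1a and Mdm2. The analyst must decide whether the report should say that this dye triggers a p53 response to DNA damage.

Standard practice treats the qPCR as confirmation, but both measurements can share one source of error. An intercalator that dislodges histones may induce the reporter and native genes without p53.

Expose matched wild-type and Trp53-knockout fibroblasts to closely spaced dye concentrations, and repeat both measurements. Include etoposide, which leaves nucleosomes intact and should activate only the wild-type reporter, and CBL0137, which disrupts chromatin and should activate both. Doxorubicin is unsuitable because it causes both kinds of damage.

Normalize to cell number and confirm that knockout signals exceed background. Report the treated-to-vehicle ratio and the difference, since knockout can greatly lower the baseline.

A response abolished by knockout is p53-dependent. One that persists has a p53-independent component and calls for a direct test of histone loss from chromatin. Assess DNA damage separately with comet assays and γH2AX.

The supporting evidence comes from a few human lines, and laboratories have reached differing results. Use the two control drugs to check whether it applies to mouse cells.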